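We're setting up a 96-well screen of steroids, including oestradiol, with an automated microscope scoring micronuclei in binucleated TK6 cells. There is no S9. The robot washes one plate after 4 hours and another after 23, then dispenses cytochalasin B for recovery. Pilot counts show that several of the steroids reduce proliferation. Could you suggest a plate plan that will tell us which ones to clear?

Add a third plate that stays dosed for 48 hours. Your present program could clear oestradiol wrongly, since one day's contact can leave micronuclei at baseline even in wells showing substantial toxicity. Neither recovery time nor extra imaging fields will supply the missing exposure.

Program washes at 4, 23 and 48 hours, each followed by cytochalasin B at 4.5 µg/mL, with fixation 23 hours later. Put controls on every plate. Seed at 100,000 cells/mL the day before dosing, and log any dilutions needed to remain below a million.

Reserve counting wells without cytochalasin B. Their doublings are log2(final/initial count), adjusted for dilution, and each plate's highest dose should roughly halve them. For oestradiol, try a tight series up to about 75 µM on both later plates. Titrate the other steroids separately for each duration.

Clear a growth-slowing steroid, for conditions without S9, only when all three plates are valid and negative. Little is known about this timing beyond oestradiol, so compare plates to learn what it adds for your panel.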